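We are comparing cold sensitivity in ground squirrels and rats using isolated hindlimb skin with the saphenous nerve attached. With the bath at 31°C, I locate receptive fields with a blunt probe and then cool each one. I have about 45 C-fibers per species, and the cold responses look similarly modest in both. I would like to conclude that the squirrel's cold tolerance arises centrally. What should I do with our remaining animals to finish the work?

Most people would add a few more probed units, but that helps little. A class unseen among n units could still make up about 3/n of the population, here 7%. A few vigorous cold fibers, even mechanosensitive ones, could distinguish your species without appearing in either sample.

Spend the animals on a separate cold search in both species.

1. Hold the bath at 33–35°C with fast flow, since 31°C may hide fibers with thresholds nearby.
2. Split filaments until each has C-fiber activity and one to five mechanical fields, and set the gain for small spikes.
3. Move a 1 cm³ ice cube slowly above the corium without contact. Listen for immediate firing that stops soon after withdrawal.
4. Ring the spot, confirm a single unit, rewarm, and cool to about 7°C over 60 seconds. Then test mechanical sensitivity.
5. Log all filaments, aiming for at least 100 per species, and report the fraction positive.

Compare spike counts, peak rates and thresholds within each search method, adding probed units at the warmer baseline. Calculate the percentage of responders only from probed units, because ice favors strong responders.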